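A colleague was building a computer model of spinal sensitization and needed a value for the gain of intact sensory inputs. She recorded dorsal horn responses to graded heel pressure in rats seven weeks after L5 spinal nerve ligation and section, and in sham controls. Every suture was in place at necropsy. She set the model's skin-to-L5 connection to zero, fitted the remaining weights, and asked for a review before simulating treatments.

The simulations should wait, because that zero was never measured. L5 axons can leave the nerve proximal to a suture, detour around it and reenter the sciatic nerve. Conduction can return by week two and paw innervation by weeks three to four. The bridge starts out translucent, so someone checking only the knot can easily miss it. Her fit would assign any regenerated input to intact fibers and inflate their gain.

She needs additional seven-week animals prepared by the same surgeon. In each, she should inspect the ventral side of the ligature microscopically and record a pressure series. She should then free the stump, cut it and all new growth at the original lesion, and repeat the series. Last, she should sample centrally cut filaments from most of the L5 dorsal root to confirm that sciatic stimulation evokes no response.

The second series represents spared input, but she should fit both. Re-cutting can eliminate most spontaneous L5 firing and so may shift dorsal horn gain itself. Simple subtraction therefore will not yield a clean L5 weight.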